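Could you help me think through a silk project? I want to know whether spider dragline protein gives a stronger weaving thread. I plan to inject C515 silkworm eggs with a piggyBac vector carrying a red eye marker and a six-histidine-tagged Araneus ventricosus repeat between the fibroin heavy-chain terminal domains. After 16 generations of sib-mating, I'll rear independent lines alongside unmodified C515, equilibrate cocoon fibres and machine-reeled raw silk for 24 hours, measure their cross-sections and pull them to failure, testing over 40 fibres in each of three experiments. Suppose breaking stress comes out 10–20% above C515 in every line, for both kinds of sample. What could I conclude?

The main question is whether something other than the spider repeat could strengthen the thread. The red marker is expressed in the eye and does not enter the silk. The heavy-chain terminal domains direct secretion and assembly, but native fibroin already carries them, so they add no new load-bearing chemistry. Six histidines could bind trace metals from the diet or reeling water and form cross-links. However, this is a tiny tag on a protein likely to make up roughly a few percent of the silk or less, and it is an implausible source of a 10–20% gain in an already densely hydrogen-bonded fibre. Nonstructural additions are more likely to be neutral or to disturb packing, whereas the spider repeat can take part in beta-sheet formation.

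Insertion by piggyBac can disrupt genes, and sixteen generations of sib-mating can fix background differences. Either could explain one strong line, but independent insertions and drift are unlikely to push every line upward by a similar amount.

Handling also changes silk. Cooking and reeling remove some sericin and stretch the thread, while absorbed water plasticises it. These effects would have to differ consistently by genotype to explain the result. Shared equilibration limits moisture differences, measured cross-sections account for simple differences in thickness, and the gain in cocoon fibres shows that machine reeling did not create the advantage.

The justified conclusion is that the construct gives C515 silk a roughly 10–20% higher breaking stress, and that the improvement survives reeling into raw thread suitable for weaving. The spider repeat is the likeliest cause. A scaffold-only line would make that attribution formal, but is not needed to establish that this thread is stronger. The claim applies to raw silk containing spider protein, with fully degummed yarn and finished fabric remaining untested.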